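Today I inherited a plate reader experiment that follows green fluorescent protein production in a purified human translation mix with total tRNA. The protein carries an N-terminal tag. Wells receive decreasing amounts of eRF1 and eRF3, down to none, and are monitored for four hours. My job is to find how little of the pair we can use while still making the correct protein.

I must save the well contents for a Western blot. Fluorescence could stay high even at zero dose, since ribosomes apparently slip past the stop by miscoding, and GFP with a tail can still shine. I will probe the tag across the dilution series, treat duplicates with RNase A, and count persistent higher bands as likely extensions. The dose to choose is the lowest that suppresses them. The evidence is narrow and other labs report differing outcomes, so I will first compare the zero and full doses for a shift.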